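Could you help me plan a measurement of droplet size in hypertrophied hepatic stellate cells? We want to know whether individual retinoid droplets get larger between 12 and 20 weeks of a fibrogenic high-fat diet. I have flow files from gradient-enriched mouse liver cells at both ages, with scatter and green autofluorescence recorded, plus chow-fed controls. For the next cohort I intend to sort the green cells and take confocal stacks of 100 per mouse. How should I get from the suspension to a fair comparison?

Your comparison depends on collecting cells that still have droplets to measure. Do not chase the highest side scatter in the hope of getting the fullest cells. That region yields mostly opaque cells with fluorescence spread through the cytoplasm, which pass a purity rerun but could be segmented as one enormous droplet. Collect medium scatter instead.

1. Sort through a 100 µm nozzle at roughly 25 psi. Remove debris using log forward and side scatter, then exclude doublets. Stain a spare aliquot with SYTO16 if the cell cloud is ambiguous.
2. Put side scatter on a linear axis, which opens up the bands, and green signal (488 nm excitation, about 513/26 emission) on a log axis. Prefer 561 nm scatter, to keep out droplet fluorescence excited at 488 nm.
3. Place the lower green boundary above your chow controls and the dim cells.
4. At each age, test-sort medium and high scatter separately. Classify 100–200 cells from each as intact, opaque or non-fluorescent, using phase contrast and green fluorescence. Calculate f as cells with fluorescence only in distinct droplets divided by all cells scored.
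5. Cap scatter where opaque cells become the majority, and try a lower cap if the medium band still holds too many. Experience with this boundary is limited to one diet and one sorter, so rely on your own counts.
6. Collect at least N/(f × r) events, where N is your target and r is measured recovery. Expect f near one half. If f were 0.5 and r were 0.4, then 100 intact cells would require at least 500 events.
7. Recheck the sample and image only visibly intact cells, on the day of sorting, because culture raises the opaque fraction.

Report f for each mouse, and state that your sizes describe intact, medium-scatter cells. Whether the opaque cells are dead or were injured by sorting is unproven.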